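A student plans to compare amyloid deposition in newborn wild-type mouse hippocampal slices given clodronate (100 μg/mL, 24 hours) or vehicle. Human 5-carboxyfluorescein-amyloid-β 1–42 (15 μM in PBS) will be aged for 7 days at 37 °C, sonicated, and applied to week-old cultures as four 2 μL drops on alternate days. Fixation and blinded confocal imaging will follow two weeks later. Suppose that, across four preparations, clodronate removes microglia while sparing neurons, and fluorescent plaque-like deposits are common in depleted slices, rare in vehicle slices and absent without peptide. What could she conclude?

The fluorescein deserves some thought, because a dye can alter how amyloid-β aggregates and how cells handle it. However, both groups receive the same aged, sonicated material, so the label alone cannot explain their difference. To mislead her, it would have to create the tendency to deposit or make otherwise resistant aggregates easy for microglia to remove. Neither is likely: unlabelled amyloid-β 1–42 aggregates readily under these conditions, driven by its central and C-terminal hydrophobic regions, and microglia take it up without any dye. Some change in kinetics or deposit shape is more plausible than a reversal of the result.

Clodronate might also encourage deposition by injuring tissue and leaving debris that traps peptide. That would require substantial damage to account for common versus rare deposits. With a brief exposure and spared neurons, loss of the slice's main phagocytes is the much better explanation. Adding microglia back would strengthen the attribution, although the comparison is informative as it stands.

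She could reasonably conclude that resident microglia in newborn wild-type hippocampal slices limit the accumulation of plaque-like deposits from applied, pre-aggregated amyloid-β. The peptide-free slices show that the deposits are not simply autofluorescence caused by depletion. Uptake and clearance are the likeliest mechanism, though endpoint images do not measure these directly. She should keep the term plaque-like and describe the finding as control of an external amyloid load in young cultured tissue.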